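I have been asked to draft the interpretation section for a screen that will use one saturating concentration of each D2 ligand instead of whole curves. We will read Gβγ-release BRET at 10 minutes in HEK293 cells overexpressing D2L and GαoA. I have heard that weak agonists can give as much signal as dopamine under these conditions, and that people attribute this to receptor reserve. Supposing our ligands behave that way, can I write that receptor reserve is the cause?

I can call it the leading explanation, but a flat "is caused by" would overreach. The behaviour itself I can state directly: in this system, even very weak agonists can produce essentially dopamine's maximum. A saturating concentration samples exactly that maximum, so our design inherits the problem while also hiding the wide differences in potency.

Equal signals would not tell me why they were equal. Ligands with higher intrinsic efficacy at GαoA could give the same picture.

Since the effect isn't uniform across labs, I need to establish it on our plates. I'll request dopamine and aripiprazole titrations to about 10 µM, in both the GαoA assay and an arrestin assay with extra GRK2, each read at 10 minutes. If aripiprazole, a weak partial agonist, ties with dopamine at GαoA, sorting hits by signal height cannot order their efficacy.

In that event, I will write: "GαoA responses approached the dopamine maximum, most plausibly through receptor reserve, and efficacy was ranked by arrestin recruitment."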